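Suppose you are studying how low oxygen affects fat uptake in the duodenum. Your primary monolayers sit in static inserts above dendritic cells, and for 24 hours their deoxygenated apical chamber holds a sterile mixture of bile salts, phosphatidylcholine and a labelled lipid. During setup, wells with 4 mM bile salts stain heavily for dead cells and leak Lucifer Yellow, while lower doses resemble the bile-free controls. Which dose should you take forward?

You should take a lower one. If live commensals were going into that chamber, you would withhold judgement, because bile and bacteria can each be destructive under hypoxia and still be tolerated together. Here, however, the final experiment is sterile, so the damaged wells already represent your complete system. Reject 4 mM and use the highest tested dose below it whose viability and permeability match the bile-free hypoxic controls within replicate variation. Confirm that dose for each donor, and go on to measure uptake.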